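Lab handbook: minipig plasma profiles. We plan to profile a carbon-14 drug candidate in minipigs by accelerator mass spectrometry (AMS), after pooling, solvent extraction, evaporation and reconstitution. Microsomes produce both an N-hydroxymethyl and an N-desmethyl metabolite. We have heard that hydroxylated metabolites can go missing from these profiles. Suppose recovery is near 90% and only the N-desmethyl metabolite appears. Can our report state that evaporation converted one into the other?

No. An unstable hydroxylated metabolite can be absent from an AMS profile at that recovery and still be detectable in fresh plasma, as happens with ribociclib in humans. Loss during processing is the leading explanation, with evaporation just one candidate step, although a surviving trace could also escape AMS-guided fraction selection. For this minipig drug, treat loss as something to anticipate and test.

1. Freeze untouched aliquots before pooling. They let you return to plasma that has never been processed.
2. Compare the profile with the microsomal results and any earlier studies. Recovery cannot flag a missing compound, because it counts label and a tenth can hold a whole metabolite.
3. Obtain plasma containing the metabolite, either fresh or spiked with microsomal incubate. The test needs it present at the start.
4. Split this between one cold protein precipitation without evaporation and the complete procedure. This is the key comparison, because only the handling differs.
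5. Measure both metabolites relative to parent, in replicate on the same LC-MS, so instrument differences cannot explain the result. Less N-hydroxymethyl metabolite after the complete procedure shows workup loss, without singling out a step.
6. Look for a matching N-desmethyl rise, which points to conversion. N-hydroxymethyl compounds can shed formaldehyde to give that product, but yours might instead stay behind with the unrecovered label. Do not reduce the N-desmethyl value on suspicion.
7. Try LC-MS of freshly thawed minipig aliquots as the first remedy, using the short preparation if it preserves the metabolite. Spiked plasma cannot tell you what circulated.
8. Describe a metabolite found only there as circulating but unquantified. An amount requires a calibrated assay with stability controls.

Run the comparison before changing the preparation or building an assay. Meanwhile, write "not detected in processed extracts" and name no cause.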